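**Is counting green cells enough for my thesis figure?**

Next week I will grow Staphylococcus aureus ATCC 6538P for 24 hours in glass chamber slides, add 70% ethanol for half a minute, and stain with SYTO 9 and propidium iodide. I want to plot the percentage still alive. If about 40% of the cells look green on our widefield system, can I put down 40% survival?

Not from those images alone. With this strain and treatment, many cells appear as hollow green rings, which widefield optics can blur into apparently solid cells. They are most likely damaged. If half your green cells were damaged rings, your 40% would really be 20% intact.

This does not come out the same in every lab, so check it on your slides. Set up untreated, treated and ethanol-killed chambers, with matching ones for colony counts. Use roughly 5 µM SYTO 9 and 30 µM propidium iodide, then examine each channel at a resolution that reveals the cell interior. Structured illumination is the preferred choice.

Keep three tallies: filled green without red, red inside whatever the rim, and hollow green. Should healthy samples contain many rings, titrate SYTO 9 before you score. When rings increase with falling colony counts, try dividing the filled green tally by the sum of all three.

Label that value "intact fraction" in your thesis, and plot survival from the colony counts.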